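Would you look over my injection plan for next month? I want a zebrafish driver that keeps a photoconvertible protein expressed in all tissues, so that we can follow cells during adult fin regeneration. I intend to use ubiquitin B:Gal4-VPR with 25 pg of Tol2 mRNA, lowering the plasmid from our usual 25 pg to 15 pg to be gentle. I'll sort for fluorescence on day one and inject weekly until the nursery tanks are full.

Those tanks would stay empty. Even at 15 pg, this construct makes enough Gal4-VPR protein to kill almost every embryo by day five, and early fluorescence won't warn you. The same activation domain joined to QF's DNA-binding domain gives similar early signal while sparing most embryos.

First, rebuild the driver as ubiquitin B:QF-VPR and put the photoconvertible protein behind QUAS.

Next, inject 15–25 pg with your usual transposase and follow health and fluorescence for five days. Resist chasing brightness with very large doses, as those make QF-VPR somewhat toxic too.

Then raise plenty of fish, because founders are obtainable but don't come easily. Check each line for brightness and usable photoconversion in the adult fin, since a thriving ubiquitous line can be too dim. If insertion site is what holds a dim line back, another founder's offspring could do better. Should the lines fall short, try QF-VPR under an inducible promoter or one specific to the cells you want to follow.

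Spend next month's first sessions on the QF-VPR construct, and drop the weekly Gal4-VPR injections.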